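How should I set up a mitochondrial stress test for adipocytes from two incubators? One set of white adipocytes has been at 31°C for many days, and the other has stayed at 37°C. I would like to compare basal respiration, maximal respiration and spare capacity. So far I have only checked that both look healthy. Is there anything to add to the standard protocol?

**Best answer:** Add a run at 31°C, and include both sets of cells in that run and in the standard 37°C one.

With 37°C alone, you can expect to catch the basal increase, which is roughly 2.5-fold at either setting. However, the adapted cells' higher maximum may show only at 31°C. A raised baseline under an apparently unchanged peak then looks like depleted reserve, even when the cells have gained capacity.

To get both groups on one plate, culture its cut halves separately and rejoin them. Give the plate about 90 minutes at its measurement temperature without CO2. Try 1 µM FCCP first and titrate for all four conditions. Normalize to DNA, since cell numbers drift.

Basal is the initial rate minus the rotenone/antimycin rate, maximal is the FCCP peak minus that same background, and spare is maximal minus basal. Use each well's own background, which can be higher in adapted cells at 31°C.

Compare groups only at matching assay temperatures, and be suspicious if basal approaches maximal in the warmed cells. This advice derives from mouse cells in a single lab, so check whether your own gap narrows at 37°C.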